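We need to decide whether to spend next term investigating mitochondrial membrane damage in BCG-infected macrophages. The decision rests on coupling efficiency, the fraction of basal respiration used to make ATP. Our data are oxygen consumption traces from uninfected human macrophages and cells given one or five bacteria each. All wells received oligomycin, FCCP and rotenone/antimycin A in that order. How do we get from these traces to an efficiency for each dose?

Repeat the plate with matched wells that get no FCCP, and use their final readings as the background when calculating efficiency. The reason lies in the denominator.

Write b for the last baseline rate, o for the lowest rate under oligomycin and n for the non-mitochondrial rate contained in both. Then:

Efficiency = (b − o)/(b − n)

The numerator is independent of background. The denominator is usually obtained by substituting the rotenone/antimycin A reading for n. Yet after FCCP, heavily infected macrophages can finish at an elevated rate, n + e, giving:

Apparent efficiency = (b − o)/(b − n − e)

If e is half of true basal respiration, apparent efficiency doubles. Once e exceeds proton leak, efficiency passes 100%, and once the final reading exceeds baseline, it turns negative. Smaller errors look believable and could hide the very leakiness you want to detect, especially at the higher dose.

To obtain n and the ratio, proceed as follows.

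1. Allocate at least twelve wells to each dose and to uninfected cells, all on one plate. Wash away extracellular bacteria.
2. Give half the existing sequence. In the remainder, replace FCCP with vehicle on the same schedule.
3. Normalize, and verify that the halves behave alike through oligomycin.
4. Average the vehicle wells' lowest rates after rotenone/antimycin A. Keep a separate n for each group, because infection alone can increase it.
5. Compute basal respiration, b − n, and leak, o − n. Check that leak lies between zero and basal respiration.
6. Divide b − o by the corrected basal respiration, and compare doses across independent infections.

This correction has a small evidence base, and the suspected oxidative burst is unconfirmed. You can estimate e yourself as the difference between the two halves' final rates. Wherever it is negligible, your original calculation stands.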